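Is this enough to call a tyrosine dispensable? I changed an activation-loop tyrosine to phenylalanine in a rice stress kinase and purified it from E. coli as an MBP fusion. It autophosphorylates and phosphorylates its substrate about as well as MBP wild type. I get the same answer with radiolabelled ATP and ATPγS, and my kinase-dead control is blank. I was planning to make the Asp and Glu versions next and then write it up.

Put wild type, the Phe mutant and the dead control under a second tag, such as GST, before making any more substitutions. Your two readouts agree about one fusion protein. A mutant that works with MBP can lose almost everything with GST, even when wild type is happy with either. MBP might prop up a marginal fold, or GST dimerization might worsen a mild defect. The evidence is narrow, and it establishes neither the cause, the frequency nor which tag to believe.

Here is how to check your own kinase.

1. Purify all six proteins in parallel, and repeat from independent cultures.
2. Cleave a portion of each, remove the freed tag and assay that material too. It may still carry the folding or phosphorylation state it acquired during expression.
3. Run autophosphorylation and substrate reactions side by side in the linear range. Match moles of kinase, since the fusions differ in mass.
4. Within each format, work out (mutant rate − dead rate)/(wild-type rate − dead rate). See whether the formats differ by more than your repeat preparations do.
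5. If activity persists everywhere, say that phenylalanine is tolerated in vitro. A requirement would need values near zero everywhere. If the answer changes with format, report that, and look at aggregation, stability and activation-loop phosphorylation.
6. To learn whether rice needs the residue, express the mutant from its native promoter in a null line, next to a wild-type rescue with comparable protein levels. An active fusion does not guarantee rescue, and failed rescue could reflect regulation instead of catalysis.

Asp and Glu are unlikely to settle this, since they can kill activity at a position that accepts Phe. Any claim that the tyrosine is phosphorylated needs direct detection. If you must write now, say "retains activity as an MBP fusion" and mark the conclusion as provisional.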